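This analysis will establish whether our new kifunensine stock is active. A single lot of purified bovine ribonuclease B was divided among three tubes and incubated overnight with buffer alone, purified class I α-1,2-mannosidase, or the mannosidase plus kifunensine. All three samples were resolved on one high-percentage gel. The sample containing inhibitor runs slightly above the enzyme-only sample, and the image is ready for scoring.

Such gaps arise when mannosidase removes 162 Da residues and an inhibitor preserves them. In living cells, prolonged treatment may also alter polypeptide processing: EDEM1 can remain shifted after deglycosylation, perhaps because it keeps a signal sequence of similar mass. Our tubes contain the same already mature protein, so that cannot occur here.

We will therefore read the shift directly as retained mannose. We will measure each band's position and call the stock active if enzyme alone lowers the band while the inhibited sample stays near the buffer control.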